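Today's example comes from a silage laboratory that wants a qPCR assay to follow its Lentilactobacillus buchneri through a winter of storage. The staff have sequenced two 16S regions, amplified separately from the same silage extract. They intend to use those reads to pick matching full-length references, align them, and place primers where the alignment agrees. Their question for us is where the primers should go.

Your primers depend on which references enter that alignment. Reconstructing both regions together fits read counts, so amplification bias and sequencing mistakes can pull in sequences that were never there. For a sizeable minority of species, one region gives a tighter answer.

Before designing anything, then, reconstruct the community from each region and from both. Each time, spread every L. buchneri group's frequency equally over its references, and normalize within the species to get p. Compare the effective candidate counts, exp(−Σ p ln p). Start from the lowest, and verify those references against both regions' reads.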